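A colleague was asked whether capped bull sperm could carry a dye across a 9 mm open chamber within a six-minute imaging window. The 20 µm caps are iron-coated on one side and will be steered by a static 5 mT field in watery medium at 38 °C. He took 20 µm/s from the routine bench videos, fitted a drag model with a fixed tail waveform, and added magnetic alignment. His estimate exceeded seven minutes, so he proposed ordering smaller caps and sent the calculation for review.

Hold the order, because the present caps may be fast enough. The calculation assumes that the tail beats identically with and without steering. A static field of this strength can make capped sperm about 1.6 times faster at the same beat frequency, probably because restraining head yaw alters the waveform. A model with a prescribed beat excludes that response and yields only a few percent from reduced yaw.

The better starting estimate is 20 × 1.6 = 32 µm/s, which covers 9 mm in about 4.7 minutes on a straight course. The factor rests on sparse evidence, and the waveform change is inferred, so settle the purchase by measurement.

1. Film the existing design with no field and at 5 mT, using the intended chamber, medium and temperature. Take three-second clips at about 500 frames per second.
2. Smooth the positions over about 0.1 seconds and calculate average path speed, v. Also calculate progress toward the target, since helical swimming makes the route longer.
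3. Read beat frequency, f, from the tail's curvature. Alternatively, remove a moving average from the cap angle and locate the spectral peak.
4. Examine f and v/f separately. The field should increase distance per beat while leaving frequency about the same.
5. Follow a single cell through several field switches to confirm that the gain reverses. Check that empty caps do not drift, which would indicate pulling.
6. Divide 9,000 µm by the field-on rate of progress. Meeting the six-minute limit requires at least 25 µm/s toward the target.

If the swimmers fall short, doubling the field is unlikely to help much. If the current cavity lets the head roll, try a flattened one that locks it, since that tends to raise beat frequency. Any replacement cap needs its own calibration, because how it holds the head can matter as much as its drag.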